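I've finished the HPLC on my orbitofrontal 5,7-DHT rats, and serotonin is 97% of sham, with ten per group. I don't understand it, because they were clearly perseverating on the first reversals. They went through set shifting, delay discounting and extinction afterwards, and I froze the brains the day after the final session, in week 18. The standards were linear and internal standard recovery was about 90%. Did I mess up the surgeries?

Probably not. My best bet is that the lesions worked and serotonin fibers grew back. Local 5,7-DHT largely spares the raphe cell bodies, and orbitofrontal serotonin can return to sham levels by about three months. The early perseveration fits, and your assay checks look fine. Oversized tissue samples or weak toxin are less likely explanations.

To find out, lesion four to six rats identically with fresh toxin and compare tight orbitofrontal punches with their own shams at the week your reversals began. Strong depletion would support recovery, though it can't confirm each original lesion, while poor depletion points to the toxin or placement. Adding groups at about 8 and 18 weeks, with serotonin transporter staining, would show the time course, which is uncertain.

Your reversal result may well stand, so don't exclude rats for normal terminal levels, but you can't assume depletion during the later tasks. Next time, use separate cohorts that finish within four to six weeks of surgery, with extra rats for HPLC as the key stage begins.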